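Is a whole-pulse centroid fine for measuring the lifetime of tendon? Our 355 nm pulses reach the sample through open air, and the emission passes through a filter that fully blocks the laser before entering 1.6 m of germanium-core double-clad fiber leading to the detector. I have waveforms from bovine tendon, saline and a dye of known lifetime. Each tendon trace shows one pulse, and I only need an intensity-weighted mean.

Yes, it is. Trouble arises when 355 nm light is launched into the cladding of such a fiber. The launch end then gives off an early fluorescence burst in the tissue's bands, which you would gate out, since tissue emission arrives a round trip later, about 16 ns for 1.6 m. Your laser light is blocked before it reaches the fiber, so nothing excites that burst. Subtract the constant baseline, calculate ΣtI(t)/ΣI(t) over the whole signal I(t), and subtract the instrument delay, which is your dye's centroid minus its known lifetime.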